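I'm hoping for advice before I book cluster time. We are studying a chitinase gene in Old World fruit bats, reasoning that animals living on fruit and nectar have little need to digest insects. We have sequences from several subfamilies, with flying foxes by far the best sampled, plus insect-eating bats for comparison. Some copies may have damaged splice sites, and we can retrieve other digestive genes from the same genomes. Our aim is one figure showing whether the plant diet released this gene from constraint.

Give that figure a row for each major fruit bat lineage. You will be using RELAX, which raises reference dN/dS to a power K to describe the test branches. Values under 1 indicate relaxation and values over 1 indicate intensification. If all fruit bats share that parameter, your flying foxes may decide it. You could obtain convincing intensification overall while another subfamily on a similar diet is significantly relaxed. I can't give you odds, as the evidence on such reversals is thin, but this plan will check for one.

Start with the sequences. Verify the splice-site changes and any premature stops or frameshifts, and mark where they arose. Different lesions in different lineages suggest separate losses. Broken copies can stay if they align, provided you mask the disrupted codons. Where they won't align, RELAX cannot help, and the lesions themselves are your evidence.

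Next, write down your partitions before launching any jobs. Well-supported subfamilies should serve, but use a deeper split wherever you would be left with just a few short branches.

Then queue one preliminary job for all fruit bats and one job per partition. These separate jobs matter most. In each, the test set is that partition's terminal and internal branches, and the other fruit bats are unlabelled. Set the same insect eaters explicitly as reference throughout, or the other fruit bats may end up in your baseline.

When the jobs finish, apply a multiple-testing correction and read the direction of every K. Agreement lets you use the overall value as a headline. Conflict means reporting lineage by lineage, with no general claim about diet. If flying foxes seem responsible, repeat the overall job without them. A nonsignificant row may simply lack power.

Finally, set the results beside branch-model dN/dS and your lesion map. Apparent intensification among pseudogenes strongly suggests mixed selection or a faulty alignment. Drop the pseudogenes and rerun to find out whether the intact copies are also relaxed, remembering that relaxed copies may still function. Put your other digestive genes through identical partitions to see whether the pattern is particular to this chitinase.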